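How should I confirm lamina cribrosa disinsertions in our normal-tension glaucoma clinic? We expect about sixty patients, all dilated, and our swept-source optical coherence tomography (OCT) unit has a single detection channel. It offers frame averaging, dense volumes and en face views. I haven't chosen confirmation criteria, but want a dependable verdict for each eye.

Best answer: Every option you list reuses one kind of signal. Checks with a common foundation can expose random mistakes, but they all pass a mistake in the foundation. Bacterial taxonomists meet this when different tree-building programs agree on the wrong genus because all were fed the same faulty sequence alignment.

Your equivalent of that alignment is detection of just one polarization component. Birefringent sclera changes the light's polarization, so an attached laminar border can appear as a nearly vertical dark stripe. Demanding averaging, adjacent slices and en face agreement could still leave you diagnosing disinsertion in an intact eye.

Make survival under polarization-independent imaging your criterion. Swept-source operation doesn't provide this, so send flagged eyes for dense volumes with polarization-diversity detection. From balanced channels E1 and E2, locate the gap in |E1 + E2|², then view the identical slice in |E1|² + |E2|². Reject gaps that fill, and accept persistent ones once shadowing is excluded. Label eyes you cannot rescan as suspected defects, birefringence artifact not excluded.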